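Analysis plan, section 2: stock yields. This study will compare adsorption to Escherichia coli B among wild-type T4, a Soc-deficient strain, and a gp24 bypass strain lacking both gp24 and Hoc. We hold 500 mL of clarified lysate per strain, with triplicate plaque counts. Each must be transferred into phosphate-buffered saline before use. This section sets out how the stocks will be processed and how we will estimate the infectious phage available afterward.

Standard practice applies one hollow-fiber process and the wild-type yield throughout, but pumping can inactivate T4 lacking gp24 and Hoc. That strain will instead undergo gravity size exclusion, with collection of the void-volume peak. For each strain, we will report recovery as (final titer × final volume)/(starting titer × starting volume). Because evidence for this sensitivity is sparse, no loss figure will be assumed. Either mutant will be filtered in bulk only if repeated pilots under production conditions, with wild-type and unpumped controls, recover enough infectious phage.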